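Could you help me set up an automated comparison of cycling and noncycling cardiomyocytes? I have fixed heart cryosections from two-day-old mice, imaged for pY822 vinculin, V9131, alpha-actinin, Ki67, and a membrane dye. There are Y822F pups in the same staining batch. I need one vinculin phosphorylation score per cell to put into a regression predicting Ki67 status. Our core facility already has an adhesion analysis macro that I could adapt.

An adhesion macro would normally segment total vinculin and score phospho-signal inside it, which here would feed your regression the wrong quantity. At this age most pY822 sits in cytoplasmic dots that V9131 fails to recognize, so your score could track adhesion differences while omitting the main pool. Instead, trace whole alpha-actinin-positive cells using the membrane dye, and take each cell's mean pY822 minus background, without dividing by V9131. Verify that the dots vanish in your Y822F pups, and set thresholds from those sections. Then regress Ki67 status on that score, accounting for animal.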